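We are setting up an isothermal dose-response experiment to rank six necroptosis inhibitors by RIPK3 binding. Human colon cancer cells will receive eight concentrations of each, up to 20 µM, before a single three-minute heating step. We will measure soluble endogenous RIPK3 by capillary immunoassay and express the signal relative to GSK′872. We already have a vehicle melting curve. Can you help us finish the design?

An isothermal dose-response curve arises when a ligand stabilizes its target, leaving more protein soluble at the chosen temperature. It therefore requires a thermal shift. GSK′872 binds purified RIPK3 but does not detectably stabilize the endogenous protein, even at 20 µM. Expect a flat reference series, leaving nothing to normalize against and no way to interpret other flat series.

Build the ranking on recombinant human RIPK3 kinase domain. Run SYPRO Orange melts with threefold dilutions from 30 µM, including 30 µM GSK′872. Fit the shifts from vehicle to ΔTm = ΔTmax × C/(K + C), where C is concentration and K is only an apparent affinity. Confirm the order in an ADP-detection kinase assay, with 1 µM GSK′872 marking complete inhibition. Trust negatives only where the reference worked.

Evidence for the missing cellular shift comes from western blots in few cell types, so a small effect could have escaped notice. You can check with full melting curves on your instrument. Any ligand that reproducibly shifts RIPK3 there could become your cellular control.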